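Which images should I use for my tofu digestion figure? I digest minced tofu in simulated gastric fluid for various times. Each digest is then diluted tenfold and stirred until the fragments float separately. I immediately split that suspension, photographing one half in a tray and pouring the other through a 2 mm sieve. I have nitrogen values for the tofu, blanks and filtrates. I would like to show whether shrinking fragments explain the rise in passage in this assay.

Use the tray images you already have. Pictures of dispersed particles cause trouble when the sieve receives something different, namely an undisturbed digest of sticky gel. Acidic whey mince, for example, can remain in clumps that are retained even though every fragment would fit through. That situation calls for photographing the digest before dilution.

You separate the fragments before splitting the sample, so your camera and sieve receive the same loose particles. An undiluted photograph would describe material that your sieve never meets.

Calibrate the images, calculate d = 2√(area/π) for each fragment, and find the share of total area in fragments larger than 2 mm. Calculate passage as 100 × blank-corrected filtrate nitrogen / initial gel nitrogen, allowing for the dilution and the fraction you sieved. Plot both against time, with replicates.

A falling oversize share alongside rising passage supports your explanation. Don't expect matching percentages, since dissolved protein also passes. State in the caption that both measurements were made after dispersion.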